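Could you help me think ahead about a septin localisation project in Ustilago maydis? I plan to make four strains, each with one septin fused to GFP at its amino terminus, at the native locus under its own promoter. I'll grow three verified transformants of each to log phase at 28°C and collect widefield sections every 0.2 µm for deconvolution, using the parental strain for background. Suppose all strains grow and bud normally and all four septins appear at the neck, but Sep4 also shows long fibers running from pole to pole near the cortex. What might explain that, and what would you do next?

It helps to count what a fiber would contain. A septin octamer is about 32 nm long and carries two copies of each subunit, so a 15 µm filament needs roughly 1,000 Sep4 molecules, or about 15 per resolvable length. Conspicuous fibers are therefore probably bundles. Ordinary octamers would give similar signals in all four strains, so comparable neck brightness with fibers in only one suggests a different composition.

Could GFP be driving assembly? Assuming thousands to tens of thousands of copies in roughly 100 fl, Sep4 is around 0.1 µM, about a thousandfold below GFP's dimerisation constant. GFP alone is unlikely to nucleate fibers, although it could stabilise bundles or disturb the septin's amino-terminal interface. Native expression and normal budding make this less likely without excluding it.

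Deconvolution can sharpen the cell edge into lines, but 0.2 µm steps sample the axial blur adequately, and that artefact should also affect the other tagged strains.

I would read this as a probably real, Sep4-enriched cortical structure additional to the neck collar, perhaps guided by the longitudinal microtubules. Confirm it in raw sections, then by immunostaining untagged Sep4 or using a different monomeric tag. Next, co-image tubulin and apply benomyl or latrunculin A alongside solvent controls, checking that each target has disassembled. Follow the fibers for an hour and after washout, since stable bundles may outlast their template. Finally, image GFP-Sep4 in deletions of the other septins to test whether the fibers need them.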